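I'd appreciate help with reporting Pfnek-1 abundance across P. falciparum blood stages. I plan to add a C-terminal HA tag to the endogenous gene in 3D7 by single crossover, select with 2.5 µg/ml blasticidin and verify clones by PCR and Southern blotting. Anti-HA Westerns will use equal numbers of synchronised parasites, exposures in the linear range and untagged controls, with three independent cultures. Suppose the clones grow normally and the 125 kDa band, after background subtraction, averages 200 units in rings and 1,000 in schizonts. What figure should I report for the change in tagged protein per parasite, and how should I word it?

With equal parasite numbers, background subtraction and exposures in the linear range, band intensity is proportional to tagged protein per parasite, so the ratio is 1,000 divided by 200, or five.

Might the HA tag inactivate the kinase? That would matter here only if it also changed how much protein accumulates at each stage. The antibody detects the tag regardless of catalytic activity, the gene keeps its native promoter, and both stages carry the same fusion. Blood stages are also haploid, so the tagged copy is the only one, and normal growth argues against a serious defect in a kinase thought to be needed for asexual replication. The tag gives no reason to discount the ratio.

Calculate the ratio within each culture to obtain its spread, and report a fivefold difference: "HA-tagged Pfnek-1 (125 kDa), expressed from the endogenous locus, was approximately fivefold more abundant per parasite in schizonts than in rings (mean signal 1,000 versus 200 arbitrary units; equal parasite numbers loaded; three independent cultures)."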